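A worm geneticist would naturally assume that a transgene for activating neurons with light leaves them otherwise normal. Yet two copies of wzIs30 sometimes derange the egg-laying neurons' development, for reasons unknown. Poor laying could then be pinned on a test mutation. Any trusted background can contribute an effect that is assigned to the latest change.

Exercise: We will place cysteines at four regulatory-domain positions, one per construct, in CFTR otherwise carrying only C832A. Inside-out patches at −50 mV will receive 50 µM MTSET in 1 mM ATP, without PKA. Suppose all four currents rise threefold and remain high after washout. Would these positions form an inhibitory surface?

Solution: The four results share an untested ancestor, whose behavior each would inherit. C832A matches the transgenic strain, and the new cysteines match the test mutation, although here the error would be false activity.

MTSET can raise C832A's own current two- to threefold, and 50 µM MTSES can inhibit it irreversibly, probably through native cysteines. Persistent tripling therefore demonstrates neither a surface nor labeling. Responsive sites give around 12- to 21-fold.

This may not hold in every laboratory, as results are mixed. Put C832A through the identical MTSET protocol, calculate fold increases from leak-subtracted currents, and pursue only positions that significantly exceed it.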